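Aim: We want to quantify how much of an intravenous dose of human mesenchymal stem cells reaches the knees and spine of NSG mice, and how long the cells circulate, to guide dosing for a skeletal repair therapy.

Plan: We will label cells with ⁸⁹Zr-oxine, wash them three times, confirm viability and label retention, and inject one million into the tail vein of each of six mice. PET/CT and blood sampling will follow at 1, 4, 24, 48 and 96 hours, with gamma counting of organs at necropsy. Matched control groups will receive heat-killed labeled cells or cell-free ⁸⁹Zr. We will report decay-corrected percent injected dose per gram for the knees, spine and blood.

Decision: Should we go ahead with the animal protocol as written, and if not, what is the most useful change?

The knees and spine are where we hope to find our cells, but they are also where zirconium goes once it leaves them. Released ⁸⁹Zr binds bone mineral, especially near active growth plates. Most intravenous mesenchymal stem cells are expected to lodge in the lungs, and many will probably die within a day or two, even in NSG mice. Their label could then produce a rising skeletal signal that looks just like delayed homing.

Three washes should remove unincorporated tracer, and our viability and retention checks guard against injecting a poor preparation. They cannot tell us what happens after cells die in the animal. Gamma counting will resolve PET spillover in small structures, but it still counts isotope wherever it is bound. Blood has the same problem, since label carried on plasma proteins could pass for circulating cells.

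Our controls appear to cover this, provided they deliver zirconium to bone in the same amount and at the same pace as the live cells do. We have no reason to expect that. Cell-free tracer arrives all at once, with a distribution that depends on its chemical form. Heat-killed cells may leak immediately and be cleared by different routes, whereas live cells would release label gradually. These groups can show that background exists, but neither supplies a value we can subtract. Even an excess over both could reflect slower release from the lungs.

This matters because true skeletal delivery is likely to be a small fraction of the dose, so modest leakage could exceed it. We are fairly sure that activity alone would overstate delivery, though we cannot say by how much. What we need is for escaped label to leave the mouse before it reaches bone. Is there anything that would capture it outside cells while leaving the inside alone? Zirconium is routinely attached to antibodies through deferoxamine because the two bind so tightly, and the free complex passes rapidly into urine. The drug is hydrophilic and crosses membranes slowly, so it should lower both the skeletal and plasma background with little loss from intact cells.

Our most useful change is to treat the mice with deferoxamine from shortly before cell injection through the 96 hour scan. A single dose would not do, since the drug clears quickly and leakage continues for days. For the animal approval, we can use the known regimen of 50 mg/kg intramuscularly three times daily, first given 30 minutes ahead of the cells. We will keep one group given labeled cells without chelator to show how much signal was removable. Activity that persists in the knees and spine under treatment will be a much better estimate of delivery, though it won't prove that the cells are alive.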